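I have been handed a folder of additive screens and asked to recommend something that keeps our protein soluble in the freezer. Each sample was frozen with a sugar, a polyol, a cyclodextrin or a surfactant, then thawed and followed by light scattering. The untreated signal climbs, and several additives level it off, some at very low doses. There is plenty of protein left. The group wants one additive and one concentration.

These curves come from samples that were already damaged, if at all, by the time recording began, and the biggest particles supply most of the light. An additive that only stops micron-sized clumps from growing will give me a level line even if nearly everything has precipitated. So I don't yet know recovery for any sample.

Can I reason from dose? No. Submillimolar polysorbate 80 or hydroxypropyl-β-cyclodextrin helps some proteins, yet the cyclodextrin can also flatten a trace at a dose tens of times too low to prevent precipitation.

I need to measure what sediments. I'll freeze fresh series starting well below 1 mM, taking sugars, polyols and cyclodextrin to tens or hundreds of millimolar and keeping polysorbate around 0.2–0.8 mM. After thawing and centrifuging, I'll calculate loss as 1 − A/A₀, where A is supernatant protein absorbance and A₀ is the never-frozen value. I'll book the ultracentrifuge, since a benchtop spin may remove less.

My recommendation will be a dose where loss reaches zero. The apparently weak additives stay in, because the ranking could reverse.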